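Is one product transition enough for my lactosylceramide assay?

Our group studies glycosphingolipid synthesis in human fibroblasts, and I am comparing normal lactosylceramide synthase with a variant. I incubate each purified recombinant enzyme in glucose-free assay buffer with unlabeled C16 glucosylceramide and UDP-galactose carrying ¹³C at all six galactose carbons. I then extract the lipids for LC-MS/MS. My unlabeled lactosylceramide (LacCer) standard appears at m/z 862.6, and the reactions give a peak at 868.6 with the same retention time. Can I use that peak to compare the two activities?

Best answer: Yes. Quantify that M+6 peak and keep your buffer.

More care is needed when living fibroblasts are fed ¹³C₆-galactose. Their epimerase turns labeled UDP-galactose into UDP-glucose, so most labeled LacCer has two heavy sugars and appears at M+12. Those cultures should also stay in 25 mM glucose, since restricting it reportedly weakens labeling, perhaps by slowing synthesis.

Your reaction uses purified enzyme and ready-made substrates. It has no cellular metabolism for glucose to support, and the glucose residue in the product comes from your unlabeled acceptor. Each LacCer molecule therefore gains exactly one heavy hexose, and an ordinary initial-rate assay will answer your question.

1. Set up replicate reactions with equal amounts of each enzyme, matching the substrates, cofactors, detergent and temperature. Include a blank without enzyme.
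2. Stop aliquots at several early times with extraction solvent, and add a fixed amount of a LacCer internal standard with a different acyl chain.
3. Monitor the singly charged product at 862.6 + 6.02, or about m/z 868.6, along with the internal standard.
4. Convert the ratio of product area to standard area into an amount using a calibration curve, and subtract the blank.
5. Plot amount against time and fit the linear portion, where less than about a tenth of the limiting substrate has been used.
6. Divide the slope by the mass of enzyme to obtain specific activity. Check that doubling the enzyme roughly doubles the slope.
7. Report the variant's specific activity relative to the normal enzyme, with the variation between independent preparations.

You have no reason to add glucose or apply a correction for doubly labeled product.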